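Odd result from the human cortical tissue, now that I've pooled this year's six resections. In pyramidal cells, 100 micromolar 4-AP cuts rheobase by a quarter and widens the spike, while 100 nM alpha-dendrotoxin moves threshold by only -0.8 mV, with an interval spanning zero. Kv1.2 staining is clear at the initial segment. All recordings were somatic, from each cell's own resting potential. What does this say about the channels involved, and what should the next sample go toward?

You can't exclude Kv1.2 until you know the toxin was active. Dendrotoxin aliquots may lose potency within weeks even when frozen, so if one stock served all year, I'd suspect that first. The rate of loss is uncertain, so plot effect against stock age and test leftovers on a known responder in rodent tissue. If they work, that supports your recordings. Otherwise, call the result inconclusive.

4-AP may also act partly through dendrotoxin-insensitive channels. At 100 micromolar it blocks Kv3, which could explain the broadening, although lower rheobase fits a subthreshold current such as Kv1 better. Compare both drugs on the same measures, since rheobase can fall with little change in voltage threshold. Treat the six patients as your replicates and check whether the interval includes a meaningful shift, even 2 mV.

Also consider these explanations:

- Kv1 may be partly inactivated in your more depolarized cells. Plot the existing effects against resting potential. Depolarization during toxin can also hide a fall in threshold.
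- The toxin may be sticking to tubing or penetrating slowly. Apply it with 0.1% BSA for 20 minutes.
- The effect may be mainly axonal, since Kv1 block can broaden axonal spikes with little somatic change.

Spend the next sample on sequential application in the same cells: baseline, dendrotoxin, then dendrotoxin plus 4-AP. Use newly dissolved toxin, verified on rodent tissue beforehand. With synaptic blockers present, measure rheobase, first-spike latency, threshold and width from both -80 and -60 mV.

A toxin effect only from -80 mV points to inactivation. If 4-AP retains its full effect on top of verified toxin, try 1 mM TEA in another slice, remembering that it blocks BK as well as Kv3. Keep axonal bleb recordings as the fallback.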